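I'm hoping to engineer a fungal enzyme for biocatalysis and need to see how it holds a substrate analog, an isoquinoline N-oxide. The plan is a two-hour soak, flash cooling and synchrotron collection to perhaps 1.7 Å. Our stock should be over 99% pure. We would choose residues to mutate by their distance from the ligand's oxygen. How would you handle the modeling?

Confirm where that oxygen is before choosing any mutations. A related ligand, a quinoline N-oxide, can appear in bacterial IMP dehydrogenase with its oxygen transferred to carbon, so yours deserves checking. Purity vouches only for the stock, and building from the label could misplace your reference atom by around 2.5 Å without spoiling the geometry.

Start with difference density calculated before any ligand or water enters the site. Settle the ring's orientation from its shape and any substituents, ruling out a flip. Keep the N-oxide if the oxygen adjoins nitrogen. A peak 1.2–1.4 Å from a neighboring carbon signals migration, in which case you should refine both isomers alike, using roughly 1.30 Å for N–O and 1.24 Å for C=O. Choose on local residuals, oxygen B-factors and hydrogen-bonding partners, since R-free lacks the sensitivity.

Absent or ambiguous density means keeping the supplied analog and declaring the doubt. Deposit the best-supported species, document it alongside the one soaked, and base N-oxide contact mutations only on an oxygen seen on nitrogen.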